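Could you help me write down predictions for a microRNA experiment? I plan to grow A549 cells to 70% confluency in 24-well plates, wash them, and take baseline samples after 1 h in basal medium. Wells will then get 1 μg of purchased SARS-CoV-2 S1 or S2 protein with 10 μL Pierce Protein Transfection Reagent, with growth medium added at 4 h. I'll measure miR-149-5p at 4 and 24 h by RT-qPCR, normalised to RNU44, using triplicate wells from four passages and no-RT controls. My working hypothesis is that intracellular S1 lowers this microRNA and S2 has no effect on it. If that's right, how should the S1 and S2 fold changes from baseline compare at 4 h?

Let's draw both arms from the same baseline and follow what happens to them. Each gets four more hours in basal medium and the same dose of transfection reagent. Either could stress the cells and shift miR-149-5p or RNU44, so an inactive S2 need not sit exactly at one. However, a shared shift largely cancels when we divide S1 by S2. To erase the difference, the reagent would have to overwhelm the response or act very differently with the two cargoes, which seems unlikely if both monolayers stay healthy.

Next we ask what the delivery method assumes. Cationic lipid protein reagents are typically established with soluble cargoes such as antibodies and beta-galactosidase, and rely on charge and hydrophobic contacts to form complexes. Purchased S1 and the S2 ectodomain are also soluble proteins, although their charge and glycosylation differ. We may get unequal uptake, but we have no strong reason to expect either to be excluded. Poor S1 delivery would shrink the effect, and poor S2 delivery would weaken our claim that it is inactive. Neither would reverse the predicted order.

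Finally, we consider timing. Many mature microRNAs last a day or longer. With a rough half-life of 12 to 24 hours, even stopping production completely would lower the level by only about 10 to 20 percent in four hours. A larger fall would suggest faster turnover or export, so timing limits the size we should expect.

If the hypothesis is right, we predict a lower fold change for S1 than for S2 at 4 h, with S1 below one and S2 near one, apart from any shared handling shift. The gap may be too small to resolve until 24 h. Time-matched reagent-only wells would let us state the prediction most cleanly: S2 matches them, and S1 falls below them.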